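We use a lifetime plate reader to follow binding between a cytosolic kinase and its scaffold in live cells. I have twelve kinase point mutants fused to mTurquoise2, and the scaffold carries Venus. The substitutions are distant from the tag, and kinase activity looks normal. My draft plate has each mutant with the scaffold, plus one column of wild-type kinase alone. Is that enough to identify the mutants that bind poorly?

Add wells containing each mutant without the Venus scaffold to every run. A distant substitution can leave activity intact yet come with a donor lifetime shift that rivals FRET itself. With your layout, a longer baseline would look like poor binding, and a shorter one like tighter binding. How often this happens is unknown, and the added wells are your test.

For each mutant, calculate E = 1 − τ(with acceptor)/τ(alone) from its own amplitude-weighted lifetimes. Return to one reference column only if the baselines agree to well within the difference you hope to detect.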